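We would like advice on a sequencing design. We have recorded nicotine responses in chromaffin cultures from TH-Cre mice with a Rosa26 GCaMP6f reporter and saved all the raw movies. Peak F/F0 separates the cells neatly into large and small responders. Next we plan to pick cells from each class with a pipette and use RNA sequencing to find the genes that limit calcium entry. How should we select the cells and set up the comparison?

Before picking any cells, plot peak F/F0 against background-subtracted resting fluorescence from movies taken at identical settings. Your classes may simply separate cells with plenty of GCaMP from cells with very little. TH-Cre can produce that mixture even with a Rosa26 reporter, and the resulting ratios can differ about sevenfold. You could end up sequencing correlates of reporter expression.

The likely reason is that F/F0 = 1 + (R − 1) × G/(G + A), with R the true fold change, G the resting indicator signal and A the cellular autofluorescence. Low G compresses the ratio.

Next, examine time to peak, half-width, noise and bleaching. If the small responders are dim, noisy and prone to fading, with normal kinetics, do not call them a low-entry class. Evidence for the expression link is limited, so check it with GFP and tyrosine hydroxylase antibodies.

Proceed to sequencing if the amplitude differences persist among comparably bright cells, and match your groups for baseline. Set aside unusually bright small responders, which may have elevated resting calcium. Otherwise, consider Sox10-Cre, confirm even labeling in several animals, and see whether two classes still exist.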